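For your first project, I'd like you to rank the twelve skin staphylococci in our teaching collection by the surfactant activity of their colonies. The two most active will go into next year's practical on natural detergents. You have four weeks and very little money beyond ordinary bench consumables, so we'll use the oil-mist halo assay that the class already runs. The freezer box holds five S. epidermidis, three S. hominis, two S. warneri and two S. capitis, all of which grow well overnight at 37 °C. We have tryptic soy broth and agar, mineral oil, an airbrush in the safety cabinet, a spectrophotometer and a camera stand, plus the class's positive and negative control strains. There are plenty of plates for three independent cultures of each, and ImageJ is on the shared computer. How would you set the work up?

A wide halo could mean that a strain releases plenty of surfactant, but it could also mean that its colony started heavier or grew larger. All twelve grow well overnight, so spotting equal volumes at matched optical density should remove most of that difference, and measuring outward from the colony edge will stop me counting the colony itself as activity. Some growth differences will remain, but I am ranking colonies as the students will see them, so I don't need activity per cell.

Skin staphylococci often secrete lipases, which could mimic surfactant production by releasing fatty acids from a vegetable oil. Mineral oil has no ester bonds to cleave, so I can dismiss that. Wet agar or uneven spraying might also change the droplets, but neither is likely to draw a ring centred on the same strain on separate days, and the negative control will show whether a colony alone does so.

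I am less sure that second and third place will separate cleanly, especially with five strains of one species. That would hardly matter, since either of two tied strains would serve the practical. A consistent bias would matter more. Would two equally active colonies necessarily make equally wide halos? That is plausible if they release the same molecules, but these four species may not. A potent surfactant that stays near its colony could lose to a weaker, more mobile one in every replicate. I can't tell whether that happens here, so all twelve need a measurement that doesn't involve crossing agar.

On three separate days, I'll spot density-matched cultures on duplicate plates and mist one set for halos. From the other, I'll scrape each colony into 500 µL of water, vortex it and place 20 µL on Parafilm. Surfactant makes a drop spread, so I'll photograph it after one minute and measure its diameter in ImageJ, alongside water and extracts of the class controls. I'll report both rankings and retest strains on which they disagree. The drops will decide which two have the most recoverable activity, while the halos will show how far that activity reaches.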